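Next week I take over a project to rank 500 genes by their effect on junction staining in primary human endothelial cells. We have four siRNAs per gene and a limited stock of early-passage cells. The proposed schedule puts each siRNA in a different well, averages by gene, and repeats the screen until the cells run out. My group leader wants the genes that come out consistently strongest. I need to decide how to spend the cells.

Calling the most consistent genes validated would confuse a repeatable reagent with a real gene effect. An siRNA brings its off-target activity to every repeat, and this schedule leaves no cells for trying different sequences.

I might free those cells by putting each gene's four siRNAs together. In some cell-line screens, that ranks genes as reproducibly with a quarter of the wells. Reports from different labs conflict and primary endothelium may behave differently, so I'll find out here.

I'll take a random plateful of genes and transfect them twice in each arrangement, holding total siRNA constant. Alongside, I'll run independent siRNAs from a second supplier and average them by gene. After batch correction and Z-scoring, I'll see how strongly each arrangement correlates with that average, and resample genes to put an interval on the gap. An ambiguous interval, or two negligible correlations, means adding genes or reference siRNAs. A clear advantage for separate wells means keeping them.

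If any plausible loss is too small to matter, I'll do two pooled runs and reserve the remaining vials for testing the leaders with new sequences.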